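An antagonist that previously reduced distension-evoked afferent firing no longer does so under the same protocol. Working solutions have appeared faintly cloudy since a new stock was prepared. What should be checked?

The antagonist has most likely precipitated, so the tissue is getting less than you think. Check the new stock for crystals, and compare its solvent, concentration, salt form and weighing calculation with the old one.

Hold buffer alone, buffer with vehicle, and the working solution against a dark background. If only the drug solution clouds, remake the stock in fresh anhydrous DMSO (or the recommended solvent), warming and sonicating if stability allows. Dilute into warm, stirred buffer just before use, keeping DMSO around 0.1%. Don't filter out the haze, as that removes drug. If buffer alone clouds, suspect calcium salts and remake it, gassing before adding calcium.

If a clear solution still fails, test the old lot or another antagonist at the same target to separate bad compound from a changed preparation.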